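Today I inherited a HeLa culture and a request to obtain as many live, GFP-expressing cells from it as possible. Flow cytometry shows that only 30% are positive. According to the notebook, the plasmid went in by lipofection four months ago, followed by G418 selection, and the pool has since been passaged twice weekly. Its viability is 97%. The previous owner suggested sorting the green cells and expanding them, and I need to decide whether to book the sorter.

A low green fraction after lipofection makes me ask whether cells are being lost to apoptosis. That is a concern in the first days after complexes are added to a sensitive line. In that setting, I would consider the pan-caspase inhibitor Q-VD-OPh, starting 20 minutes beforehand and continuing for up to 48 hours, to improve survival and the expressing fraction.

These cells, though, last saw complexes four months ago, and they are growing well. There is no ongoing transfection injury for an inhibitor to block. A drug-selected pool commonly includes cells that retain resistance while lacking or silencing the reporter, so enrichment is the sensible approach.

I will book the sorter. I will prepare a single-cell suspension, exclude dead cells with a viability dye, and set the GFP gate using parental HeLa cells. Then I will collect the positives into ordinary complete medium, expand them under the existing selection, and freeze early stocks. I will recheck fluorescence after several passages to see whether expression holds.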